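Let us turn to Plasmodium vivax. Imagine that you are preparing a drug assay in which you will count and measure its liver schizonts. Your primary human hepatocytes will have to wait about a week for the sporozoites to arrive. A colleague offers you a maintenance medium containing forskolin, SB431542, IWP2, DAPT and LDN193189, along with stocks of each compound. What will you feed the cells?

Most of you would accept the bottle, reasoning that a well-maintained host must grow good parasites. But consider Plasmodium falciparum in primary human hepatocytes of that age. There, the five compounds together support schizonts poorly in both number and size. And yet three of them help when used singly. IWP2 improves size and maturation, while SB431542 and DAPT each improve numbers. For falciparum, then, we skip the cocktail and put one additive into serum-free Williams' E with B27.

Those effects are not established for vivax, so let your own parasite settle the choice. Take the single additive that fits your main measurement as a candidate: 0.5 µM IWP2 for size, or either 10 µM SB431542 or 5 µM DAPT for counts. Run it next to your colleague's mixture, holding the hepatocyte donor, parasite batch and solvent constant. On your assay's readout day, count the schizonts per well and measure them. Then run the drug assay in whichever medium better serves the measurement you need.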